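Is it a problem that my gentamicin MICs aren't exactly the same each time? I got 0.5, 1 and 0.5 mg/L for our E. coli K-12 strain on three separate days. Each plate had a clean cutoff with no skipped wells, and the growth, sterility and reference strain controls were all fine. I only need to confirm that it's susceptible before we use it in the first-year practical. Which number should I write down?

No, that's normal. Write down 0.5 mg/L, which is both the median and the most frequent result. MICs are measured in twofold steps, and variation of one step between days is expected, especially when the true endpoint lies near one of the tested concentrations.

All three results are below the EUCAST and current CLSI gentamicin susceptibility cutoff of 2 mg/L for E. coli. With clean endpoints and good controls, you have no reason to repeat the test.

For your records, "Gentamicin MIC 0.5 mg/L (median of three independent tests, range 0.5 to 1), susceptible" covers it, along with the breakpoint version your lab uses. You can go ahead with the practical.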